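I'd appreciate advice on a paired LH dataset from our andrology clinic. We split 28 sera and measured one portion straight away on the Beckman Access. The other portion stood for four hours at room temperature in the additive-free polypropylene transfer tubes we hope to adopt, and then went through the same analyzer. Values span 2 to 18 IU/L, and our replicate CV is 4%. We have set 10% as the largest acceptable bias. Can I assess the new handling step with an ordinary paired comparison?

Yes, you can. The tube treatment that calls for special caution with Access LH is heterophile blocking, which can send occasional results up many times over. The likely reason is that mouse antibodies in the blocker interact with the assay's goat anti-mouse particles. Your tubes are additive-free, so no such antibodies enter the serum, and you have no need for a second analyzer.

For each serum, take the natural log of the transferred result divided by the immediate result. Plot these values against the pair's mean concentration to check for trends and outliers. If the scatter is reasonably even, calculate the 95% confidence interval as mean ± 2.05 × SD/√28. Exponentiate the mean and both limits to return to ratios.

Accept the average bias if the whole interval lies between 0.90 and 1.10. Also repeat any pair that differs by more than 2.8 × CV, which is about 11% here, bearing in mind that roughly one in twenty will do so by chance. Read any reproducible shift as an effect of the transfer and standing time.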